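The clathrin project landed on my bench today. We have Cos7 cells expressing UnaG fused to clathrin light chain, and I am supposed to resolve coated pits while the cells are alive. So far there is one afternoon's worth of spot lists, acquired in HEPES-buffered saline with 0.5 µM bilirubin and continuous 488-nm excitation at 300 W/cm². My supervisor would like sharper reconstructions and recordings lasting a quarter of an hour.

Every entry in those lists comes from a UnaG molecule that bound bilirubin, shone, and went dark when light oxidized the pigment. Dissolved oxygen hastens that ending, so our saline must be yielding brief flashes, many too faint to count. Extending the same protocol would probably leave me with intact-looking cells whose contents have stopped moving.

I would normally hesitate to deprive live cells of oxygen, but here scavenging helps both problems. The flashes keep coming and last around five times as long. Cos7 cells can also live for over three hours after a quarter of an hour at our intensity.

I will replace the saline with plenty of phenol-red-free, high-glucose DMEM, made with 2% w/v glucose and 75 mM HEPES at pH 8 to absorb acid. Glucose oxidase (560 µg/mL), catalase (400 µg/mL) and bilirubin (0.5 µM) go in right before acquisition, and growth medium goes back afterwards.

An enzyme-free dish will show whether I gained photons. Because nothing guarantees normal endocytosis in this buffer, I will also track pit movement and viability for several hours alongside unlit cells.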